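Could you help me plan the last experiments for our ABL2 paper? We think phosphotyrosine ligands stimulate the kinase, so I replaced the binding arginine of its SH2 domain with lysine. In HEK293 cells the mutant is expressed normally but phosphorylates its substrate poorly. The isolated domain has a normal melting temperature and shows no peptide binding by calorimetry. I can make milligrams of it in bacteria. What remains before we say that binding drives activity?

Above all, compare the wild-type and mutant SH2 domains by NMR with no ligand present, and see whether the differences reach the surface that touches the kinase. In Abl-family enzymes that contact promotes activity. Your substitution might disturb it without changing the melting temperature, which would give the same cell result as lost binding.

1. List the contact residues using an active-state structure or model. The autoinhibited arrangement uses a different surface and would mislead you.

2. Make both domains with ¹⁵N labelling and collect ligand-free ¹H-¹⁵N HSQC spectra at the same pH, salt, temperature and concentration. Use ¹³C/¹⁵N protein to assign the backbone if necessary.

3. Calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] for every residue. Take the nearly stationary peaks as background, and flag anything about two standard deviations above it, along with peaks that disappear.

4. Colour those residues on the structure. If only the pocket changes, a selective binding defect is supported. If the contact changes too, screen other pocket substitutions in the same way, or add phosphopeptide to purified wild-type ABL2 and look for stimulation.

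5. Probe the contact itself with a bulky residue or charge reversal, verify normal peptide affinity, and assay activity. Start on the SH2 side, since kinase-side changes can harm catalysis directly. Adjacent charges may need reversing together.

6. For a suspected salt bridge, reverse the partner charge as well. Recovered activity argues strongly for the contact and against misfolding.

Should the lysine mutant alter the interface, write that activity needs an intact pocket, which appears coupled to that surface. The mutant alone would not establish that binding is required. Bear in mind that shifts also reflect local electrostatics and cannot prove a weakened contact in full-length ABL2. The precedent is a single substitution in one kinase, so let your own spectra guide you.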